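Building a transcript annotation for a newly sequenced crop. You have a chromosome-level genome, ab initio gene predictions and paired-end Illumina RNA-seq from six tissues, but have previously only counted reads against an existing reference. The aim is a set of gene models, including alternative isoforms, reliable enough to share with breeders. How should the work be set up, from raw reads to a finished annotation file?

I would assemble transcripts against the genome, then combine them with protein evidence, using your ab initio predictions only to fill gaps.

Trim with fastp, confirm strandedness, and soft-mask the genome with RepeatModeler and RepeatMasker. Align each library with HISAT2 using --dta, or two-pass STAR, capping introns at about 20 to 50 kb (more for very large genomes). Both aligners can invent introns by splitting reads between nearby similar repeats, so screen each BAM, and any guide annotation, with EASTR. Assemble each cleaned library separately with StringTie and filter junctions with Portcullis.

Run BRAKER3 with the cleaned alignments and OrthoDB plant proteins. Then use Mikado, supplied with TransDecoder ORFs and protein hits, to select the best models and isoforms. PASA is a good alternative for adding UTRs and isoforms to an existing gene set. Keep alternative isoforms with three to five unique reads per junction in at least two libraries, and about 10% of their gene's expression in some tissue. If affordable, pooled Iso-Seq is the best upgrade, because short reads cannot reliably link distant exons.

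Flag transposon genes, assign functions with InterProScan, and aim for protein BUSCO completeness near the genome's own, ideally above 95%. Inspect genes the breeders know, especially resistance clusters, which often get fused or masked. Check that the repeat screen has not cost you real models in these tandem families.

Finally, tidy the GFF3 with AGAT and release it with transcript and protein FASTAs, stable IDs, the assembly version and a confidence label for each model.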